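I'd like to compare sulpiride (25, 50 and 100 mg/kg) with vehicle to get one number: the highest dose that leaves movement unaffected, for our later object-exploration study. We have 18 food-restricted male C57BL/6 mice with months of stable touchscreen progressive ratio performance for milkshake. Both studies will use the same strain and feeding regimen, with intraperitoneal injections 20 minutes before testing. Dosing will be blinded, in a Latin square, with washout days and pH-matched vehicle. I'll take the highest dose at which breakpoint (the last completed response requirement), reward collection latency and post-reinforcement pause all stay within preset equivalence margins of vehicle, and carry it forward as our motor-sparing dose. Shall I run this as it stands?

I need a dose that leaves movement intact during object exploration. If a dose does that, I expect collection latency and post-reinforcement pause to match vehicle, and breakpoint too unless motivation falls. Could all three also pass at a dose that reduces exploratory movement?

Noise shouldn't produce a false pass, provided the confidence intervals must fit within the equivalence margins. The Latin square and washouts address order and carryover, while blinding and matched vehicle cover handling bias and injection acidity. Sulpiride enters the brain slowly, so its effect may still be growing at 20 minutes. Both studies share that delay, although the measurement windows could differ. Breakpoint could fall for purely motivational reasons, but that would make my dose too cautious rather than falsely safe.

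The behavior itself worries me more. These mice are hungry, have practiced for months, and are making short, cued movements toward milkshake. Extensive training and strong reward cues can make responding less vulnerable to dopamine blockade. Object exploration depends on self-initiated walking and rearing with no food payoff, which D2 antagonism can suppress while an animal remains perfectly able to collect a reward. A mouse could therefore pass all three measures and still cover much less ground in an arena. Agreement among the measures offers little protection, because they all come from the same practiced routine. The pause comes closest to measuring initiation, but it is still initiation of that routine.

Matching strain, feeding and injection timing should give me similar drug exposure across studies, but it doesn't make the two behaviors equally sensitive. I don't know that these doses will reduce exploration, yet nothing in this design would reliably tell me if they did. Less object contact in the later study could then look like a change in curiosity or memory.

So I won't run this as it stands. I'll keep the doses, blinding and vehicle, but select the dose by equivalence in spontaneous distance traveled in an open field, over the same post-injection window as the object test. Because repeated exposure lowers activity and could hide suppression, I'll use dose groups sized for that margin and test each mouse once, with the arena familiarity planned for the later study.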